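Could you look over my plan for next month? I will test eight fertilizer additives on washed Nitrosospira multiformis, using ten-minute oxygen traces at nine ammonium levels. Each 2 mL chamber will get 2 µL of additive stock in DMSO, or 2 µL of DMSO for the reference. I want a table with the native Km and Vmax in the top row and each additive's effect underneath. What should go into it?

Each trace records cells responding to everything in the chamber, so your reference describes cells in 0.1% DMSO. In this species, that dose reduces apparent Km and Vmax by roughly a third while leaving a convincing Michaelis–Menten fit. The outcome is not the same in every lab, so measure it instead of applying a correction.

First, decide how much error you can accept in each parameter. Divide several independent cultures between plain medium and medium with your DMSO addition, keeping temperature and pH matched. Take both ammonium series all the way to the plateau, because rates at low substrate barely change.

Fit the curves, and calculate a confidence interval for the change in Km and another for the change in Vmax. Both must lie inside your limits before the reference can count as native. Add cultures if the intervals are too wide to tell.

Plan on two baseline rows. Put the plain-medium values at the top, put the DMSO reference next, and express every additive's effect relative to that second row.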